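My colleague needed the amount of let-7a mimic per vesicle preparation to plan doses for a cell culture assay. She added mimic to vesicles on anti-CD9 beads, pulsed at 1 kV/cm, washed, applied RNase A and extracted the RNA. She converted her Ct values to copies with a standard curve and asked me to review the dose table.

Counting RNase-resistant copies as cargo is customary, but mimic stuck to beads also survives cleanup, inflating doses and obscuring loading. She should repeat the preparation, blocking the vesicle-coated beads with poly(A) RNA (25 µg/mL, 5 minutes) before mimic goes in. Unpulsed tubes with and without carrier will show whether background drops. She should then try 3 kV/cm alongside 1 kV/cm, as the stronger field may load more. The evidence is narrow, and elution and delivery are untested, so she must verify both before treating copies as doses.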